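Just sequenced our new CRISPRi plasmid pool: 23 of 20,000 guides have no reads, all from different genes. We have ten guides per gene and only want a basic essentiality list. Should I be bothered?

No, that's a good result. You've detected 99.9% of your guides, and each affected gene still has nine, which is plenty for calling essentiality. A few dropouts are normal in synthesis and cloning, so I wouldn't remake or resequence anything.

While you have the counts open, check that the 90th percentile guide is less than about ten times as abundant as the 10th. If so, go ahead with the screen, keeping around 500 cells per guide at each step. At analysis, drop those 23 along with any guides below about 30 reads in the starting sample, since their fold changes will be noisy.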